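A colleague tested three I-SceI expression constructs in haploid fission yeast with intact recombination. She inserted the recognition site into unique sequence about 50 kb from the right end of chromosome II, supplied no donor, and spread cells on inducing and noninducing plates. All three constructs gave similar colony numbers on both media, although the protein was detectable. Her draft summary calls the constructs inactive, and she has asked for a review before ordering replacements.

Full plates arise either when an enzyme fails to cut or when cells recover from the cut, and recovery is likely here. A dispensable chromosome tip is lost, and degradation proceeds about 20 kb inward to a DUF999 family repeat. Recombination with another copy, oriented the same way relative to its telomere, provides a new end. The recognition site no longer exists, so continued induction does nothing. Nearly all cells can survive efficient cutting, and she should hold the order.

She should first confirm that no essential gene lies distal to her insertion, then search inward as far as the first essential gene for repeats shared with chromosome ends. Checking only the immediate flanks misses them.

The deciding experiment is to induce her constructs alongside an inactive enzyme and measure cutting during the first hours. A Southern blot will do, as will quantitative PCR across the site normalized to an uncut locus. If cutting is efficient and plating is normal, survival is the wrong readout. Detailed evidence for this rescue is limited, so she should also map several survivors by PCR at intervals extending tens of kilobases inward and sequence the junctions.

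To compare constructs, I recommend moving the site to an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. After confirming lethality, she should calculate induced divided by uninduced colony-forming units, normalized to a no-site control. Lower values mean more activity.

If the site must stay, she can add a distal marker, induce without selecting for it, recover colonies on noninducing medium and replica-plate. She should rank by marker loss above uninduced background, exclude silencing by PCR, and validate that ranking against direct cutting measurements. With either readout, she should shorten or weaken induction if the constructs all reach the limit.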